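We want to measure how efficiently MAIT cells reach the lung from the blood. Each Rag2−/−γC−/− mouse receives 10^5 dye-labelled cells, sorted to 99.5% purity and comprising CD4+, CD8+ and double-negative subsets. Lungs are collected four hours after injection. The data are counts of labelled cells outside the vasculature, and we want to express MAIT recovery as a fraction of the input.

The usual approach trusts sort purity, which fails when contaminants outgrow the graft. If their starting fraction is p and their relative expansion is R, their final fraction is pR/(pR + 1 − p). Over weeks, R becomes large enough to justify brief, early anti-CD4 plus anti-CD8, which clears conventional cells yet largely preserves eventual MAIT subsets.

Four hours, however, allows essentially no expansion. With R near 1, contamination stays around 0.5%, apart from differences in homing. Give no depleting antibodies, and divide labelled cells recovered by cells injected as usual.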